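When a job takes several steps, evidence of the first can remain perfectly normal while the last one fails. Consider the three proteins that drive transmitter release. Label two, and fluorescence transfer shows them associating at nerve terminals. Cut the third, and release ceases, but the terminals still signal, probably through two-protein complexes. Partial assembly can look much like working machinery.

Now let us move to a purification.

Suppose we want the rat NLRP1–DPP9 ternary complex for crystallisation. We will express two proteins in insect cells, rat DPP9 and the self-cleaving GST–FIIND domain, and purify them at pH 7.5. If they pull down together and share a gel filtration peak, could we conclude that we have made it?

Again we would be inferring three components from the company of two, a test that cannot notice an absentee. The shared peak is our fluorescence signal, and the possible absentee is a free copy of FIIND's UPA subdomain. We might set hundreds of drops with the wrong complex.

Human FIIND gives us grounds for suspicion. It stays tightly assembled after autocleavage and can release too little UPA. Its weak binary complex survives purification, then dissociates during size-exclusion chromatography with light scattering. Even for human protein the reports are mixed, and rodent proteins may behave differently, so we must measure.

Prepare the rat proteins with and without separate SUMO–UPA, fused directly at the residue corresponding to human 1213. Measure both masses at 0.5–1 mg/ml and compare them with sums calculated for the rat constructs. If both contain a species matching DPP9 dimer plus FIIND and UPA, two constructs suffice. If that species needs added UPA, use three.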